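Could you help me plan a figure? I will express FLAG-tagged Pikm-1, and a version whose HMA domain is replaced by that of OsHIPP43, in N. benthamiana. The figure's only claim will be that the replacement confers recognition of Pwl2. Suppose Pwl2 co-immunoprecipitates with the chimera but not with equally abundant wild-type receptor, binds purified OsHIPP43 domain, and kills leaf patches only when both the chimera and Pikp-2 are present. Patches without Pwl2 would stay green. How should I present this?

Present it as gained recognition, with the co-IP as supporting evidence.

Pull-downs mislead after a domain swap when a retained band for the original effector is taken as retained recognition. AVR-PikD, for example, associates with Pikm-1 even when the integrated domain is missing. Your claim concerns a band that appears through the swap. The wild-type lane already shows that Pikm-1 with its own domain does not recover Pwl2, and both binding and activation would agree with the blot. You need no further receptor construct for that claim.

Start the figure with the wild-type and chimera co-IPs on one membrane, showing inputs and recovered bait so that readers can see they are comparable. Follow with Pwl2 binding to the purified domain. Finish with leaf photographs and cell death scores from independent repeats, including the patches without effector and without Pikp-2.

If the results fall as you describe, state that the OsHIPP43 domain confers helper-dependent recognition of Pwl2 in N. benthamiana, and go ahead with the figure.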